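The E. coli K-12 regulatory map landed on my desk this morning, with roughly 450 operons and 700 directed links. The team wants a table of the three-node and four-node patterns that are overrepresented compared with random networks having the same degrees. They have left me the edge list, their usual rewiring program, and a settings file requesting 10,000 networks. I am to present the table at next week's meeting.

Above all, I must repeat the whole randomization with at least four different seeds. Rewiring proceeds from one network to the next and can get stuck among near relatives, so a run may look convincing while badly underestimating the variation. I'll log counts for every network and put the runs' histograms, means, standard deviations and verdicts side by side. If they clash, I'll lengthen the switching both before sampling and between samples. Whatever keeps clashing goes into the table as unresolved. Agreement will reassure me, though it won't prove the sampling is uniform.

Before launching, I should settle what "overrepresented" means. I mean raw count, but this program may use concentration, dividing by all connected subgraphs of the same size. Since rewiring moves that divisor, the conclusion could flip. I'll give each its own column.

For p-values I'll take (b + 1)/(N + 1), with b the number of my N networks scoring at least as high as the real one, and apply Bonferroni across all patterns tested. The team will see my settings, the fold enrichments and the range over seeds.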